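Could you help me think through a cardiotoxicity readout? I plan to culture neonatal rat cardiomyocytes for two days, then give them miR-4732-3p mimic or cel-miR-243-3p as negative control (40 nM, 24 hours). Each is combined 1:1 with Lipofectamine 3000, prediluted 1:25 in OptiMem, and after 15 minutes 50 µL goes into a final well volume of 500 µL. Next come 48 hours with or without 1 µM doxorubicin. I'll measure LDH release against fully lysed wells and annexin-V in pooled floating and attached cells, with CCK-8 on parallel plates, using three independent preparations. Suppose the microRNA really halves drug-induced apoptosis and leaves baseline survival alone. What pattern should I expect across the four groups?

Doxorubicin at 1 µM for 48 hours should clearly injure neonatal cardiomyocytes, increasing annexin-V staining and LDH release and lowering the CCK-8 signal. Could transfection toxicity obscure protection? Your dilutions work out to 1 µL of Lipofectamine per 500 µL well, an ordinary dose shared by all four groups, so it should add only modest background death. Pooling floating and attached cells also keeps dying cells in the count.

Annexin-V should track the effect most closely, with the halving applying to the increase above baseline. As a rough illustration, if both untreated groups are 10% positive and doxorubicin raises the control to 40%, the mimic plus doxorubicin group would be near 25%.

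The other assays need not show an exact halving. LDH reports membrane rupture, which includes both late apoptosis and other forms of death that the mimic may not prevent. CCK-8 reflects metabolic activity as well as cell number, and rescued cells may still be metabolically impaired.

You should therefore expect the two groups without doxorubicin to look alike, with low annexin-V, low LDH release and high CCK-8. The negative control plus doxorubicin should have the highest annexin-V and LDH and the lowest CCK-8. The mimic plus doxorubicin should fall in between, with about half the drug-induced rise in annexin-V, less LDH release and partial recovery of CCK-8.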